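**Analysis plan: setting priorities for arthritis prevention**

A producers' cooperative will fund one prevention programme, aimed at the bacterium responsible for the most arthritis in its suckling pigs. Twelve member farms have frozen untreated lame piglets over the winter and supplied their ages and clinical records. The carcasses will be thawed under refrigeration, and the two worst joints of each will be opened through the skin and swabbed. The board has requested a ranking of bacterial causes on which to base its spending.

Ranking isolates from briefly seared joints would overstate skin residents, because flaming alone can leave over half of cultures mixed. We will therefore apply 70% alcohol, let it evaporate, remove the bottle and wipes, and flame for 2–4 seconds before incising with a sterile blade.

Considerable contamination will persist, so a normal-looking opposite joint will be sampled first. Priorities will reflect each organism's frequency in affected versus control joints, alongside moderate or profuse pure growth from lesions. Evidence for this preparation is limited, so we will monitor the proportion of mixed cultures throughout.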